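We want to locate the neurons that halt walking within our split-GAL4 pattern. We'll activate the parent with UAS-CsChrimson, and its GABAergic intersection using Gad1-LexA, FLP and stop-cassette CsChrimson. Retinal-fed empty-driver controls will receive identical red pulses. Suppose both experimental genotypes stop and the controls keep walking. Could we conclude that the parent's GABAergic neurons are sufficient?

A startle response to the light is the familiar objection, but your illuminated controls would answer it. What remains is that you are assigning an effect to part of a population using a separately built genotype. A tool intended to narrow a pattern may reach different cells, and any cell that it reaches could produce the effect.

Your stop-cassette effector might thus halt flies through neurons absent from the parent pattern, and you would credit the wrong cells. Flip-out intersections can apparently include many such outsiders, although the evidence is limited and the cause unknown.

You could conclude that activating the intersection stops walking, but you can't yet call it a subset. Compare cell positions and projections between the two effector genotypes, and check for leak in flies lacking FLP or one hemidriver. Count all three major transmitter intersections alongside the parent, since an excessive sum signals overlap or outside cells. Meanwhile, name the population after its drivers and state that neurons outside the parent pattern could contribute to stopping.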